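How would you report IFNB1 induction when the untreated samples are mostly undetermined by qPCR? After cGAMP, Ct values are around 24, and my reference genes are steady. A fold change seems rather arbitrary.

I'd report IFNB1 relative to your reference genes and skip the fold change, since its size would depend on whichever Ct you assigned to the undetermined wells. An undetectable baseline is normal for IFNB1, and reaching Ct 24 is clear induction.

- Calculate ΔCt as the IFNB1 Ct minus the mean reference Ct, and plot each biological replicate as 2^(-ΔCt) on a log axis.
- Show undetermined samples as open symbols at a marked detection limit, and state how many were detected per group.
- Estimate that limit from a replicated dilution series of a known template, taking the lowest amount detected in about 95% of wells.
- Run statistics on ΔCt when comparing stimulated groups. If you need a test against untreated, compare detection rates or use a censored model, rather than a t-test on substituted values.

If someone insists on a fold change, give a lower bound. For example, with a validated limit of Ct 35, equal reference values and near 100% efficiency, Ct 24 represents at least about 2,000-fold induction. Include no-RT controls, because IFNB1 has no introns and occasional late signals may be genomic DNA.

You could write: "IFNB1 was undetectable in X of Y untreated samples and was detected in all cGAMP-treated samples (mean Ct approximately 24)."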